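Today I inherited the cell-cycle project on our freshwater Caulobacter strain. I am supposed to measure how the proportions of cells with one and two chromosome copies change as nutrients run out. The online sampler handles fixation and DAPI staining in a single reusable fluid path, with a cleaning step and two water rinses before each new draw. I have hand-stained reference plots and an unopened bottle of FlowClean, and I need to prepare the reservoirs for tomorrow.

My instinct is to use the cleaner neat, but that would barely outperform water at clearing cells. Worse, neat or even 10% FlowClean can distort the DAPI signal I need, probably by lingering into the next incubation.

I'll make it 1%, using 5 mL in 495 mL ultrapure water, and wash the whole path before both ultrapure rinses. I should still allow for about 1–4% carryover, so a faint leftover peak proves little. I can't assume this suits Caulobacter, so I'll check water blanks and my reference plots first.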